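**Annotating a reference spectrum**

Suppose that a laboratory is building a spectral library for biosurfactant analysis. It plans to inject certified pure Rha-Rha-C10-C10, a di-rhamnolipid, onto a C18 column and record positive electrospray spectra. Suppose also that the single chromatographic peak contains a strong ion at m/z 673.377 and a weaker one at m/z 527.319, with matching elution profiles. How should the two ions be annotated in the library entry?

Annotate m/z 673.377 as the sodium adduct of the intact compound and m/z 527.319 as an in-source fragment. The difference, 146.058 Da, corresponds to the loss of one rhamnosyl residue.

Treating the heavier ion as the parent can mislead when the sample is an unknown bacterial extract. In extracts of an Arctic *Pseudomonas*, weak di-rhamnolipid signals coelute with mono-rhamnolipids bearing the same chains, yet the purified material is mono-rhamnolipid by NMR. Calling the lighter ion a fragment there would discard the main product.

Here, however, the identity of the injected material is certified independently of the spectrum. The molecule carries two rhamnoses before it reaches the instrument, and losing a sugar is ordinary behavior for a glycoside in an electrospray source. There is no need to purify the peak or obtain an NMR spectrum.

Record the retention time and source settings, since the fragment's relative intensity depends on those settings. Then make one library entry for Rha-Rha-C10-C10, with 673.377 as its precursor and 527.319 listed as its rhamnose-loss fragment.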